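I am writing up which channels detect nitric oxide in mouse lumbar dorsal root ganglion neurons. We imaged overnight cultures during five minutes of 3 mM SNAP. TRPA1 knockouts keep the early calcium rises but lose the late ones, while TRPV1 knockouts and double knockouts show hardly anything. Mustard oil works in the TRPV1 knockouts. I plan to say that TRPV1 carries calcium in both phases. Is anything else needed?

Hold that conclusion until you have compared deletion with acute inhibition. Lifelong absence of TRPV1 can nearly silence TRPA1's response to SNAP while leaving strong mustard oil stimulation effective.

Your priority is a wildtype experiment with 1 µM BCTC, added three minutes ahead of SNAP. Run 100 µM AP-18 in parallel to block TRPA1. Threshold at the first dip after the background peak of fold changes, and separate onsets at roughly one minute. If late responses withstand BCTC but yield to AP-18, TRPA1 probably carries them, with TRPV1 in a supporting role.

Next, expose TRPV1 knockouts to 100 µM forskolin and 50 µM m-3M3FBS for ten minutes, and look for partial recovery relative to untreated cells. Identically treated double knockouts should remain at background and respond to ATP.

Compare amplitudes throughout, because counts can conceal deficits. This dependence has little independent support and the wider literature is mixed, so establish it in your colony. Pilot any other agonist separately, since lidocaine and hemin remain active in many neurons lacking TRPV1.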